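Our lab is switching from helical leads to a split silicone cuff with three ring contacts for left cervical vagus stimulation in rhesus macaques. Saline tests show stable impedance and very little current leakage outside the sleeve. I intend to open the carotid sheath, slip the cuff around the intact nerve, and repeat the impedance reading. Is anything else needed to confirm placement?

Find the sympathetic trunk first. In rhesus macaques it can adjoin or merge with the vagus, and your sleeve will stimulate whatever it encloses, with normal impedance. Trace the trunk under magnification and exclude it, delicately opening any shared epineurium while sparing fascicles.

Then test with 30-second trains during spontaneous breathing under propofol, starting low because thresholds may differ with this cuff. Expect breathing to slow reproducibly by over 20%, with little cardiac change. Tachycardia suggests sympathetic capture without proving it, so inspect, reseat and retest.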